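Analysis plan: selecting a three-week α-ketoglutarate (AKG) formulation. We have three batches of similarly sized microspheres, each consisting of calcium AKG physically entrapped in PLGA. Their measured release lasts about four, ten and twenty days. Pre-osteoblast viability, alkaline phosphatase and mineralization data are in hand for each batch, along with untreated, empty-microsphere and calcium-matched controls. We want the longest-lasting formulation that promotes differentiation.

Select by release duration and osteogenic response as usual. Favoring slow release can mislead when AKG is polymerized with a hydrophobic diol such as 1,10-decanediol, because cells engulf the particles and hydrolysis frees a poorly tolerated diol alongside the AKG. These microspheres hold an AKG salt in PLGA, which yields lactic and glycolic acids, so there is no diol to choose or control for.

Compare each batch with its existing controls, treating independent cultures as replicates. Advance the slowest-releasing batch that preserves viability and increases both alkaline phosphatase and mineralization.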